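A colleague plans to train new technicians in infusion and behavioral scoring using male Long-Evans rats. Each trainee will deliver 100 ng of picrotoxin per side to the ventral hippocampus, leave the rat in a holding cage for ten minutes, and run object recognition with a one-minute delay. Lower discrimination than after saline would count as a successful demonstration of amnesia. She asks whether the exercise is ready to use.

The exercise needs a dose check first. In Lister hooded males, even 100 ng lessens sample exploration and can cause wet dog shakes in most rats and convulsions in some, without shock or thirst. Reports from different labs are mixed, so treat this as a likely hazard to verify in Long-Evans rats. Trainees might be measuring those effects, although a real recognition deficit is also possible.

An experienced worker should compare drug with saline, watching continuously for 30 minutes, including the holding period. She should record signs, sampling, line crossings and (novel − familiar)/(novel + familiar). If rats shake or sample less, a lower dose with matched sampling may help and will need its own retest. Impairment without those problems or hyperactivity would very likely be real.

Trainees should also learn that a one-minute task can involve the hippocampus, as dorsal muscimol impairs it in Lister hooded males. Add that condition if the course makes claims about dependence.

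Hold the exercise until the pilot is done, and grade trainees on infusion technique and scoring accuracy.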